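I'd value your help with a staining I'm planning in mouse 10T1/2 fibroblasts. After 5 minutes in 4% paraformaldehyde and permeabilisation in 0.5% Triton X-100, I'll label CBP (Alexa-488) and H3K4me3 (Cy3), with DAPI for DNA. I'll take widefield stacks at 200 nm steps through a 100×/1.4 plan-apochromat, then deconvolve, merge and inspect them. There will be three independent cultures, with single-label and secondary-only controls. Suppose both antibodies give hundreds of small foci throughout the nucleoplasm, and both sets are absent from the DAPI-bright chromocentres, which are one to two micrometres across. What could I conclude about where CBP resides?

If this experiment misled despite clean controls, the fault would lie in something other than bleed-through or nonspecific secondary binding. One candidate is misregistration between colour channels, which could make coincident foci look separate. With a plan-apochromat, the shift is roughly tens of nanometres laterally and up to a few hundred axially. That matters for matching individual foci, but it would have to approach a micrometre to misplace a chromocentre, and shifting an image cannot create holes in it.

Another candidate is that both antibodies fail to enter compact chromatin, leaving the same false voids. The planned controls would not reveal this. However, mouse chromocentres are routinely stained with antibodies against HP1 or H3K9me3 after similar preparation, and brief fixation followed by 0.5% Triton favours access. Near-complete exclusion of antibody is therefore unlikely. Light fixation might let some mobile CBP wash out, but erasing a real chromocentre population would require its selective loss while hundreds of foci survived elsewhere.

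The remaining route to error is overreading the merge. Two sets of hundreds of foci confined to the same space will sometimes overlap by chance at a resolution of roughly 250 nm laterally and 600 nm axially. This limits claims about shared sites, but leaves the larger pattern intact.

The supported conclusion is that detectable CBP lies in many small foci throughout the euchromatic nucleoplasm and is depleted from the pericentromeric heterochromatin of the chromocentres. It occupies the same broad compartment as H3K4me3, as expected for a transcriptional coactivator. Whether individual CBP foci sit on H3K4me3-marked chromatin is a separate question, requiring registered images and comparison with chance overlap.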